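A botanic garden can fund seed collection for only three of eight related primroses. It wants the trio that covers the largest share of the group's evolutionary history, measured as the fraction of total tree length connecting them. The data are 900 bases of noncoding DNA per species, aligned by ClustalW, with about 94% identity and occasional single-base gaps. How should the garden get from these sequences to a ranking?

Automatically aligned columns sometimes join bases with no common ancestor, even among sequences this similar. Modeling indels therefore adds both real information and invented events. For topology, the net result can be slightly worse than leaving gaps unscored, while accuracy that includes relative branch lengths can still improve. Your shares are sums of relative lengths, so start with the indel tree. Divide each trio's connecting length by the total, then repeat with gaps as missing. Better rankings are not established, so if the winners differ, compare both approaches on simulated sequences realigned with ClustalW.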